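A hasty reader counts every fluorescent spot that accumulates under a lysosome blocker as autophagy, the cell's recycling process. Yet long exposures can change counts even in cells incapable of autophagy, possibly by disturbing other processes.

Likewise, streptomycin, applied to stop photosynthetic repair in leaves, also slows the removal of a protective pigment, apparently indirectly. Fluorescence may show no extra damage. Both treatments seem to reach beyond their targets, in ways that are easy to miss.

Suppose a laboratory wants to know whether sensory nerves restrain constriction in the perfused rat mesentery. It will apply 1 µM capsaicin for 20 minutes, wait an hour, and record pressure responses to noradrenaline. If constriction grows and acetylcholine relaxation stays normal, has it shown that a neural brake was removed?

One treatment is being trusted to remove one influence. When two connected systems oppose a response, disabling both makes the intended one look too powerful. Here endothelial nitric oxide (NO) is the second brake, and acetylcholine is as falsely reassuring as the leaf's fluorescence.

Capsaicin releases a peptide, CGRP, that nearly abolishes acetylcholine-evoked NO within an hour. Other dilators, the prostanoids, conceal the loss. Whether this strengthens noradrenaline constriction needs its own test.

First expose the NO response in companion beds, using 100 nM acetylcholine with 10 µM indomethacin and 70 mM KCl. Then repeat the constriction comparison with NO and prostanoid synthesis blocked in both groups. Only a persisting difference would support a neural brake independent of NO.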